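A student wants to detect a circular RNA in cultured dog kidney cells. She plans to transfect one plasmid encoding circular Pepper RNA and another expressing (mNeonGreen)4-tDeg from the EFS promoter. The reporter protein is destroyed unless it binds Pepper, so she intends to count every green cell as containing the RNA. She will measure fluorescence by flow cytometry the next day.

**1. Does green fluorescence establish that a cell contains Pepper?**

No. The degron cannot be assumed to keep unbound protein dark at every expression level. In transiently transfected HEK293T cells, this reporter is bright without Pepper when driven by EFS, and activates only about twofold. Driven by UbC, it is nearly dark alone and activates roughly tenfold. How EFS behaves in dog kidney cells is unsettled, so she should assume neither success nor failure.

**2. What should she measure before counting positive cells?**

She should transfect her construct and a UbC version, each with and without Pepper, and run them at 24 h alongside untransfected cells. For each promoter, activation is mean fluorescence with Pepper divided by mean fluorescence without it. Comparing reporter-only cells with untransfected cells reveals the background.

**3. How does she choose a construct?**

A usable reporter sits close to untransfected cells without Pepper and brightens strongly with it. She can keep EFS if it passes that test. If only the EFS version glows without Pepper, as happens in HEK293T cells, she should do her counting with UbC.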